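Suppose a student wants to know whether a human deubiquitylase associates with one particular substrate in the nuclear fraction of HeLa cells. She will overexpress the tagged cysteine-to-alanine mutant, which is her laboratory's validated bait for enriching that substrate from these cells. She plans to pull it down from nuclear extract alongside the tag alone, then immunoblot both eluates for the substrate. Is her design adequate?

**1. When is it risky to rely on an inactive bait?**

The risk arises in a search for new substrates, because a mutant can lose a partner that the normal enzyme binds. Overexpressed in human U2OS cells, wild-type UCHL3 recovers Ku80, which it deubiquitylates in vitro, whereas inactive C95A recovers none detectable. The cause is unsettled, as is the extent to which other enzymes behave alike. Such searches should compare wild type with the tag alone, keep its binders and test catalysis separately.

**2. Does that risk apply to this student?**

It does not. Her mutant is already validated for enriching this very substrate from these cells, and she is asking about no other protein. Any other partners it might lose have no bearing on her answer.

**3. What should she do?**

She should load equal amounts of nuclear extract onto the beads, confirm that the bait is recovered, and read substrate signal above the tag control as evidence of association. She should go ahead with the mutant as planned.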